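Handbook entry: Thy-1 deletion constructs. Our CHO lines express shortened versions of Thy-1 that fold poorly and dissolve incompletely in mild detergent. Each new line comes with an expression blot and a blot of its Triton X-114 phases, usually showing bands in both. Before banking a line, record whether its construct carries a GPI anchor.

1. Bring unseparated lysate to 3 M guanidine hydrochloride for 45 minutes, because aggregates can stay aqueous despite having anchors.
2. Dilute to 0.5 M with Triton X-114 buffer, separate at 37°C, and remove the aqueous phase thoroughly. Dilution alone leaves enough guanidine to prevent phospholipase cleavage.
3. Make the 50 µL detergent phase up to 600 µL with cold 0.1% Triton X-114, lowering guanidine to about 0.04 M.
4. Incubate with and without the phospholipase PIPLC, then repartition. Enzyme-dependent departure from detergent indicates anchoring.
5. Reprobe for an endogenous anchored protein, because these conditions are only starting points.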